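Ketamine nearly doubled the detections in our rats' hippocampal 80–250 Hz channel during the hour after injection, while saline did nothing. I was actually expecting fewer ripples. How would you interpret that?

The extra detections probably aren't ripples. Subanesthetic ketamine boosts gamma and roughly 130 to 180 Hz oscillations, while promoting movement, which suppresses true ripples. I'd check these in order:

1. Look for drug-induced oscillations, which give a sustained spectral bump without sharp waves. Gamma bursts below 80 Hz can leak through your filter, so find each event's peak in the unfiltered signal, searching well below the band, and count those separately. Keep as ripples only discrete bursts with a radiatum sharp wave.

2. Check for muscle artifact, which appears across channels. Reject events also present outside the hippocampus.

3. Make sure the threshold wasn't recalculated after injection. Fix it from baseline immobility.

Then compare ketamine and saline per minute of immobility, and you may well find your expected decrease. Without a radiatum channel, score raw events blind to treatment and describe the increase as high-frequency activity.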